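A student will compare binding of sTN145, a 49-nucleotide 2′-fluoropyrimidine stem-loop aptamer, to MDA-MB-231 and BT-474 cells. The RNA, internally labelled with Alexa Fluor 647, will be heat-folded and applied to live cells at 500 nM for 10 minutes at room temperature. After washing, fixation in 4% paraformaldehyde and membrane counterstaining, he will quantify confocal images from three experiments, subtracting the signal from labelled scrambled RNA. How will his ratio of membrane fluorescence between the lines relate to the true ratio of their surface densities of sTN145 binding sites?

Background-corrected membrane fluorescence is proportional to the density of binding sites, multiplied by the fraction occupied, the fraction retained through washing and fixation, and the brightness of each aptamer. If both lines display the same target and receive the same preparation, the last three factors should largely cancel in the ratio. Neither saturation nor equilibrium is required, because with aptamer in excess, equivalent sites fill to the same extent in the same time.

Internal Alexa Fluor 647 groups could disturb folding or obstruct the binding surface of such a short RNA. However, that would reduce the active concentration or affinity for both lines alike. To distort the ratio, labelling would have to nearly abolish binding or create a new, cell-selective interaction that the scrambled RNA lacks. A concentration of 500 nM gives room for some loss of activity, and the labelled scramble accounts for general dye stickiness, so a substantial distortion is unlikely.

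Unequal internalisation could also remove more aptamer from one cell surface than the other. Ten minutes at room temperature allows little endocytosis, however, and the counterstain lets the measurement be confined to the membrane. Any resulting bias should be small beside a severalfold difference between the lines.

His ratio should therefore approximate the true ratio of accessible surface binding-site densities. He should use mean intensity over comparable exposed membrane, with identical, unsaturated imaging settings, and subtract each line's own scrambled signal. If the weaker line is indistinguishable from its scrambled control, the fold difference should be reported as a lower bound.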